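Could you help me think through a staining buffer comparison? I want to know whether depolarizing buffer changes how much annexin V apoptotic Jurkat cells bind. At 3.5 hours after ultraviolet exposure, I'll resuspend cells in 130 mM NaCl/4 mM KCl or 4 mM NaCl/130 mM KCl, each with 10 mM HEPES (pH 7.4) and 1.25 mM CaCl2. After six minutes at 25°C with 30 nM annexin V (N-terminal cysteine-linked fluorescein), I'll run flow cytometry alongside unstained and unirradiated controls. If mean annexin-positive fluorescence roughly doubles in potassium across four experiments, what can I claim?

Your swap holds ionic strength, chloride, calcium and pH constant, which matters because annexin binding depends steeply on calcium and fluorescein brightness depends on pH. At 1.25 mM calcium, binding should also be short of saturation, leaving room to see an increase.

I would first ask whether potassium changes which cells you measure. Cells can swell in high KCl, and leaky cells admit annexin to their internal phosphatidylserine. However, swelling mostly unfolds existing membrane, and six minutes at 25°C is little time for apoptosis to advance. Doubling the mean this way would take a substantial new population of bright cells, which is unlikely and should show in the scatter plots and histograms. Similar positive fractions with a shift of the whole positive peak would settle it, and a far-red viability dye would make the gating cleaner.

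The other question is whether the ions act independently of voltage. Sodium associates with phosphatidylserine a little more strongly than potassium does, so removing it could favour calcium and annexin binding. Both interactions are weak, and I would not expect them to explain the whole doubling, but apoptotic cells may already be partly depolarized, so the voltage step is uncertain. This limits how firmly you can name the mechanism, while leaving the buffer comparison intact.

You could claim that high-potassium, depolarizing buffer roughly doubles annexin V binding to annexin-positive, UV-treated Jurkat cells at 30 nM probe and 1.25 mM calcium. That is consistent with membrane potential modulating binding, though it does not distinguish higher affinity from more exposed phosphatidylserine. To attribute it specifically to voltage, confirm the potential change with a dye, depolarize independently with gramicidin in sodium buffer, and check that binding to phosphatidylserine-coated beads is similar in both buffers.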